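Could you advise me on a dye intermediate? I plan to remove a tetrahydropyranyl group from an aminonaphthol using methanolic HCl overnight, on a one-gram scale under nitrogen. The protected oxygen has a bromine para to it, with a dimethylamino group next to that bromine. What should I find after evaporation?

You are exposing an activated molecule to conditions that may do several things to it, and side reactions create forms easily credited to the original sample. In mass spectrometry, surfactants with one sugar can appear to have two, probably by picking up another inside the instrument.

Your exposed site is the brominated carbon. In similarly electron-rich aminocatechols, HCl can remove bromine or substitute chlorine, so I suspect you could get less bromide than the weight suggests. Your ring is untested.

Try matching the acid to the halogen on a small portion. Slowly add about 4 equivalents of acetyl bromide in dry methanol at −60 °C, hold for 30 minutes, warm, and evaporate to the hydrobromide once conversion is complete. Compare it with an HCl portion by LC-MS. Ions 44 and 78 units below the bromine-79 product should reveal any exchange or loss.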